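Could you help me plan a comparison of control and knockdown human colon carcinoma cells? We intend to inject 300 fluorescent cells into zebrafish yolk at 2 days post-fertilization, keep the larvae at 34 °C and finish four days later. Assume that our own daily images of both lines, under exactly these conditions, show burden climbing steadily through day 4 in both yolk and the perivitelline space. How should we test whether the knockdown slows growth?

Use the yolk and compare final/initial burden.

That design misleads when cells stall or shrink in yolk despite thriving at other sites, or when they rise and then fall, as B16 mouse melanoma does at 31 °C. Experience varies from lab to lab, which is why a line needs a local daily time course at two sites. The images you describe are that check. Both lines climb in yolk through your endpoint, so the ratio hides no peak.

1. Prepare the two lines at similar confluence and viability. Randomly allocate larvae from each clutch, and alternate the lines during the injection session.

2. Inject 300 cells per yolk at 2 days post-fertilization. Exclude misplaced grafts by criteria you have set beforehand.

3. Image every larva on day 0, using an exposure that leaves room for the signal to increase without saturating. House the larvae individually at 34 °C so that their readings can be paired.

4. Image again on day 4 with identical settings. Record deaths in each group.

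5. With group identities concealed, calculate burden as projected tumor area × mean fluorescence. Calibrate it to cell number for each line, since their brightness may differ.

6. Divide each larva's day 4 burden by its day 0 burden. Compare the log ratios between groups, accounting for clutch, and report the effect with a confidence interval. Repeat with independent clutches.

7. If spread also interests you, count distant foci as a separate outcome.

You have no late loss to prevent, so dexamethasone has no role here, and there is no need for a separate persistence score. Go ahead with the four-day yolk assay, and read a reliably lower ratio in the knockdown as slower net growth.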